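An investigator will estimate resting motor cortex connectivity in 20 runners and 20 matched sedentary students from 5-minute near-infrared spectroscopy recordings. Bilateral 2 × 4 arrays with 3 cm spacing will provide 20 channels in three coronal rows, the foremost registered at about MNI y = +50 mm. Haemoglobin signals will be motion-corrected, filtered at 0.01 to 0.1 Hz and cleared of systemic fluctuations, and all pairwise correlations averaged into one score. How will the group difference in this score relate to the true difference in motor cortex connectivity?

I first want to place these channels on the brain. MNI y = +50 mm is anterior prefrontal cortex, whereas the primary motor hand area lies near y = −20 mm, with premotor cortex around zero. If only the front row strayed, I could drop it and keep the rest.

But how far back does the array reach? A 2 × 4 grid gives ten channels in rows of three, four and three. With optodes 3 cm apart, those rows are 1.5 cm apart, spanning only 3 cm from front to back. That puts them at roughly y = +50, +35 and +20 mm. Even the back row is about 4 cm ahead of the hand area, at best grazing premotor cortex. A centimetre or so of registration error or light spread cannot close that gap, and removing systemic fluctuations cannot change which tissue was sampled.

I conclude that the score will measure a group difference in predominantly prefrontal connectivity, with no dependable relation in size or sign to the motor difference. Dropping the front row will not rescue it. I would recentre the arrays over C3 and C4 and confirm precentral coverage before recording, or report any existing data as prefrontal.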